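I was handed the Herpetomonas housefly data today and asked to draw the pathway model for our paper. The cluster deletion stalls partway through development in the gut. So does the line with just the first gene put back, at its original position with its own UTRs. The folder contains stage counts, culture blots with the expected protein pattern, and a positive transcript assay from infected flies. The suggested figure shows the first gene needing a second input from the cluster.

Before drawing that arrow, I need protein staining of fly-derived cells, stage for stage beside an intact-cluster add-back, with the deletion as background. Control here is mostly post-transcriptional, so those blots and that RNA could look perfect with no detectable protein in the fly. If staining is normal and the full cluster rescues, I can draw the second input. If the protein is missing where controls have it, I suspect our construct. If cells never reach the expressing stage, I cannot tell cause from effect. Either absence keeps the arrow out.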